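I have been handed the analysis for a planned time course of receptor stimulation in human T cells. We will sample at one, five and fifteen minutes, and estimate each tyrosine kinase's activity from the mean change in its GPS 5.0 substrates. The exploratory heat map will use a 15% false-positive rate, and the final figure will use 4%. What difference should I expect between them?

Each row will be an average over a list, and the final figure shortens every list by the same rule. Whether the rows sharpen depends on what gets dropped. If the lists have their leading entries in common, shortening mostly removes what was peculiar to each, and I end up averaging nearly the same numbers again and again.

I couldn't deduce from this which way a given tool goes, since NetworKIN separates better when tightened. But GPS 5.0 tyrosine kinases are known to overlap more at 4% than at 15%, with distantly related enzymes sharing substrates. Their top scores may cluster on the best-documented sites. I should therefore expect more rows to move in step in the final figure. Readers could take that for coordinated activation when it comes from shared inputs.

I won't commit the figure to 4%. First I will calculate intersection over union for every pair of sets at 15%, 9% and 4%, and count the kinases reaching about 0.5 with any other. A network of those pairs will show whether they cross families, and plotting kinases per site at 4% against database listings should expose any study bias. The figure will use the cutoff with the least overlap and reasonable coverage, probably 15%, with strongly overlapping kinases bracketed together.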